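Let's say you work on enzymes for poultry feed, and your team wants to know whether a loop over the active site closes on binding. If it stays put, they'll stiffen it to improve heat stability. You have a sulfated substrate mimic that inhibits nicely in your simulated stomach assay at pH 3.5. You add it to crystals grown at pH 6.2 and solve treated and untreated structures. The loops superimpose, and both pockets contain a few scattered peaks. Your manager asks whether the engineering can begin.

Not yet, because you may have just compared two empty enzymes. A mimic carrying that much charge can be a hundred times less potent two and a half pH units away. It can be missing from your map under conditions where the real substrate would bind perfectly well.

So go back to the bench. Hold substrate constant and measure IC50 at intervals from 6.2 down past the activity optimum, to 3 or below. We have few examples to generalize from, and that curve tells you whether your enzyme is affected.

Then take your crystals to wherever inhibition is strongest, as far as they'll tolerate. Make a new precipitant solution with plenty of buffer, say 0.6 molar, because carryover and ligand can both move the pH. Push the mimic close to saturation and try a quarter of an hour. And please keep that pH, buffer and ligand concentration in your cryoprotectant.

Can you now see the entire molecule in an omit map? Then compare the loops, check that crystal packing isn't holding them still, and answer your manager.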